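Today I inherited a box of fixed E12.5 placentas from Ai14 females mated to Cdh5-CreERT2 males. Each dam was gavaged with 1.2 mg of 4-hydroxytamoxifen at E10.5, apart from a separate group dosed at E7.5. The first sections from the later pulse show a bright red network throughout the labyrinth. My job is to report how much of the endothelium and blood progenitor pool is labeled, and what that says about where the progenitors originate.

Above all, I must identify each cell type without using tdTomato. This driver also labels trophoblast, probably through its own Cdh5 expression, so reading the red network as endothelium would turn maternal spaces into fetal vessels. Bringing Cre through the father offers no protection, since trophoblast belongs to the conceptus.

First, I will sketch the expected layers for the E10.5 pulse. Starting at maternal blood, I should meet labeled sinusoidal giant cells, labeled syncytiotrophoblast I (SynT-I), unlabeled SynT-II and mostly labeled endothelium. Around 70% of progenitors should be red. Invasive trophoblast around decidual vessels should show signal too.

Second, I will treat E7.5 separately. That pulse should mark little labyrinth endothelium and around 5% of progenitors, but most fetal macrophages, most parietal giant cells and some junctional zone trophoblast.

Third, I will image tdTomato by confocal with MCT1 for SynT-I and MCT4 for SynT-II, adding Endomucin on adjacent sections. MCT4 alone would persuade me that trophoblast was spared. Anything red on its maternal side should be SynT-I or a giant cell with a large nucleus.

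Fourth, I will calculate each labeled fraction as cells positive for both marker and reporter divided by all marker-positive cells, substituting length or area for syncytia. Progenitors must have c-Kit and nuclear RUNX and lie within a fetal vessel, because sinusoidal giant cells are also rich in c-Kit.

Finally, I will limit my claims. The later pulse labels aortic endothelium too, so red progenitors may be immigrants. Hoxa13-Cre would be a useful comparison, as it marks virtually all placental endothelium but hardly any of these progenitors. Any later knockout will need deletion checked directly, including in trophoblast, because Ai14 recombines so easily.

These expectations rest on little evidence, and the completeness of trophoblast labeling is unknown. I will repeat the stains if we change dose, stage, reporter or Cdh5 line.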